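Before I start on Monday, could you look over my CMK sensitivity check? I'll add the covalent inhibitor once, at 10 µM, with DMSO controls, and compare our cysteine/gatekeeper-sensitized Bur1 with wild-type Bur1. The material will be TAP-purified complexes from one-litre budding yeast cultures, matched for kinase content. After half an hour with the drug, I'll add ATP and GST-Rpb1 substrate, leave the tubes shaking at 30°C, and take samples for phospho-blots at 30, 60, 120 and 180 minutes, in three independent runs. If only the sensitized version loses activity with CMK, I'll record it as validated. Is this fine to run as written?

My first thought is whether the sensitized enzyme could lose signal for a reason other than its engineered pocket. Gatekeeper mutations often weaken a kinase, and a weakened one may fade over three hours at 30°C. But each preparation has its own DMSO control, so that would appear with or without drug. A general effect of CMK on the substrate or the blot should show up with wild type too.

Could real inhibition be hidden instead? ATP competition is a small worry, because the drug gets half an hour alone with the kinase and the bond is irreversible. For the same reason, it hardly matters if free CMK decays later, since a purified reaction makes no new enzyme to replace what was inactivated. Reducing agent carried over from the purification could consume some chloromethylketone, but I would expect binding at 10 µM to outpace that under ordinary buffer conditions.

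The long incubation could let a little surviving activity catch up once the DMSO reaction plateaus, and a copurifying kinase could add drug-resistant background. Both would understate sensitivity without creating a mutant-specific loss. Catching up could also disguise partial inhibition of wild type, but your four time points should reveal a plateau and let you compare the earlier samples.

I'm fairly confident this is fine to run on Monday as written. If CMK reproducibly suppresses only the sensitized complex relative to its own DMSO control, you can record it as validated in vitro.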